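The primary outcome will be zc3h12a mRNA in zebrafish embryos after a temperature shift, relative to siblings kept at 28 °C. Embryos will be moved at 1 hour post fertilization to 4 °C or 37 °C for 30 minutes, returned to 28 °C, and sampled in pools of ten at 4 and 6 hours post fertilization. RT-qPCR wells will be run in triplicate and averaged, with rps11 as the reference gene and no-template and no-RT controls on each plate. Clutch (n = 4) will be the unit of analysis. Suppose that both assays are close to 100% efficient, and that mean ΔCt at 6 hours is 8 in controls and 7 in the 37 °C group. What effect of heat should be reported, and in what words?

With ΔCt defined as target minus reference, ΔΔCt is 7 minus 8, or −1. At close to 100% efficiency, one cycle represents a doubling, so the heated embryos contain twice as much zc3h12a mRNA relative to rps11.

One concern is that warming advances development, so that embryos sampled at the same clock time differ in stage. The exposure, however, lasts only 30 minutes. Even a 50% acceleration throughout would put them roughly 15 minutes ahead, and 37 °C is high enough that acceleration may be less than this. To explain the whole result, normal expression would have to double within about a quarter of an hour around shield stage. Such a steep change is unlikely, and the 4-hour controls will give a rough indication of the trend. Noting the stage at collection would also reveal any substantial delay from heat injury. The concern is greater at 4 °C, where development essentially stops and cleavage may be damaged, but that does not affect the heat comparison.

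A second possibility is that the reference has moved. For this to account for the result, rps11 would have to halve. That is unlikely for an abundant ribosomal protein transcript several hours after a brief pulse in normally developing embryos, and it would show as a shift of about one cycle in raw Ct at equal RNA input.

The effect to report is therefore a twofold increase. Suitable wording would be: “Exposure to 37 °C for 30 minutes at 1 hour post fertilization increased zc3h12a mRNA at 6 hours approximately twofold relative to siblings kept at 28 °C (normalised to rps11; ΔΔCt = −1; four clutches).” The confidence interval should be calculated from the four paired ΔCt differences and then converted to fold change. The wording should refer to mRNA abundance, because the assay does not distinguish increased transcription from slower decay of maternal RNA.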